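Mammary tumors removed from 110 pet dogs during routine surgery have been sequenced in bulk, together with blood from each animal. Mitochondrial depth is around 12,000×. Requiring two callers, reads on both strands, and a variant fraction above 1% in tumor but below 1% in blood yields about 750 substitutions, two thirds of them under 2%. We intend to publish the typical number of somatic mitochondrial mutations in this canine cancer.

Two thirds of the calls sit within one percentage point of the cutoff. In human tumors, such crowding can reflect systematic errors that pass all these filters at any depth, so we will treat 750 as a possible overcount.

Calls above 5%, with at least two reads per strand, will define our canine reference spectrum. We will identify error-prone sites in the dog genome, since human mask coordinates do not transfer. Substitutions will be plotted by strand and trinucleotide context, with the control region apart, for the reference and for calls at 1–2%, 2–3% and 3–5%.

Loss of strand bias or a gain in transversions, especially T>G, will mark a bin as suspect. If that substitution forms a fraction p of the bin and r of the reference, at least about (p − r)/(1 − r) of the bin is artifact, provided real mutations share one spectrum.

We will publish the burden above 5%, extending downward only through bins that match. That default comes from limited human evidence, so the dogs' own spectra will decide. Abnormal bins will remain unresolved.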